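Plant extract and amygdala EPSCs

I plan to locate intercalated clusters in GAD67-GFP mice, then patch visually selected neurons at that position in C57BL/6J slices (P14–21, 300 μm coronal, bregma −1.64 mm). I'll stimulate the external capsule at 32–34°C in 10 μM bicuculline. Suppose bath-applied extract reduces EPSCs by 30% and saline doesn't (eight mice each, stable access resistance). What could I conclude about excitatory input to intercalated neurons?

Consider the neuron you are aiming for. It sits in a tight cluster of small cell bodies along the fibre bundles bordering the basolateral amygdala. By P14 it has settled there, and it occupies the same place whether or not the mouse carries GFP. Slicing cuts some of its processes, but after recovery and transfer to the chamber it keeps its identity and its neighbours, and the severed afferents still release glutamate onto it.

Could your pipette land on a different cell without the fluorescence? It could occasionally, particularly at a cluster's edge, and bregma levels are only approximate in juveniles. However, you are selecting visually, and a densely packed soma roughly 10 μm across looks quite different from a principal neuron of roughly 15–20 μm. At break-in, its low capacitance and high input resistance, typically several hundred megohms or more, give you another check. For stray cells to produce the entire 30% reduction, half your recordings would need to be misidentified and suppressed by 60%, for example. An occasional mistake would only shift the mean a little.

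Over the following minutes, the cell is warm, dialysed by your pipette and deprived of GABA-A inhibition. Its EPSCs could run down during that wait, but a saline-treated cell goes through the same experience and shows no decline. With access also stable, neither rundown nor a deteriorating recording explains the difference, and the synapses should still be working normally when the extract arrives.

You could reasonably conclude that the extract acutely reduces external capsule-evoked excitatory input to intercalated neurons by about 30%, independently of GABA-A transmission. Describe the cells as identified by location and morphology, name the cluster, and report their passive properties. Whether the action is presynaptic or postsynaptic remains open, and paired-pulse ratios and miniature EPSCs would be the natural next measurements.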